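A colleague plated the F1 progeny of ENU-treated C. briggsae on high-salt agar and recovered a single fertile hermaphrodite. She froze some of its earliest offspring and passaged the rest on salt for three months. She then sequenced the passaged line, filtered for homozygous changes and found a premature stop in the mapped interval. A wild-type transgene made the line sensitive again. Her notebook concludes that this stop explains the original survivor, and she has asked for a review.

The stop explains today's line, but the founder would have been heterozygous for it. Two recessive loss-of-function mutations in one complex can together let a double heterozygote survive. Once the stop became homozygous on salt, any partner was dispensable, and one with lethal or sterile homozygotes would tend to vanish. Neither stable inheritance nor rescue excludes this. She should sequence the frozen offspring against the parent, retaining heterozygous variants, including those in essential genes. How often this happens is unknown, so she should also test whether a recreated heterozygous stop alone withstands the original salt concentration.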